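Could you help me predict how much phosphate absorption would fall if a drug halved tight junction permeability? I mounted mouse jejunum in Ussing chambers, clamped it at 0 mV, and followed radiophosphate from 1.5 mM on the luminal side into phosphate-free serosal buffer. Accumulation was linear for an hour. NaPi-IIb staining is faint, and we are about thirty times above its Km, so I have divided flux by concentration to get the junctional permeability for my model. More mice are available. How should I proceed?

First measure the flux in the opposite direction. In adjacent tissue, put 1.5 mM phosphate and the tracer on the serosal side, leave the luminal side phosphate-free, and keep the pH and clamp unchanged. Passive flux should be equal both ways.

Your present data cannot identify the route. A saturated carrier runs at full speed, and even a scarce one can outpace diffusion at 1.5 mM. It also works at 0 mV and produces linear accumulation.

Once you have both directions, continue as follows.

1. Calculate the ratio of absorptive flux to reverse flux, Jab/Jba, with a confidence interval across mice.

2. If Jab is larger, estimate active flux as Jab − Jba and passive permeability as P ≈ Jba/C, where C is the donor concentration. Your current coefficient is too high by Jab/Jba, which is more than twofold if the carrier dominates.

3. Apply the drug effect to the passive term alone. At 1.5 mM, the predicted fractional fall is 0.5 × Jba/Jab. If half the flux is active, absorption falls by a quarter, whereas your model would predict a half.

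4. For other concentrations, use Jab = Vmax·C/(Km + C) + P·C, with Km about 0.05 mM and Vmax approximately Jab − Jba.

5. Check P at a concentration of at least 9 × Vmax/P, where the active share should be about a tenth or less, and confirm that the directions nearly match. High phosphate can create osmotic and electrical gradients, so this does not reveal the passive share in vivo.

Edge damage or transcellular secretion would inflate Jba, so cross-check P with dilution potentials. Evidence on the size of the active share is thin, which is why you need your own measurement. Until then, label your coefficient apparent total permeability and hold off on the prediction.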